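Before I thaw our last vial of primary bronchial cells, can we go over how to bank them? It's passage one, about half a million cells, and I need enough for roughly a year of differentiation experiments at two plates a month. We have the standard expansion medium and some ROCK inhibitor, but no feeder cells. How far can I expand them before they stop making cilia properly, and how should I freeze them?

Expand once, bank at passage two, and seed inserts at passage three. In standard medium, ciliation usually holds through passage three and often declines from four onwards, depending on the donor. You don't need feeders.

1. Thaw into three or four collagen-coated T75 flasks with 5 to 10 µM Y-27632. Change the medium next day, then every two days, keeping the inhibitor in.
2. Harvest at 70 to 80% confluence, with brief trypsinisation and proper neutralisation. Expect roughly 6 to 10 million cells.
3. Freeze 250,000 cells per vial in cold medium with 10% DMSO and 10% serum, or CryoStor CS10. Cool at 1°C per minute and transfer to liquid nitrogen next day. Aim for at least 24 vials.
4. Each month, thaw one into two T75 flasks. That should supply two plates of twelve 12 mm inserts at about 150,000 cells each, leaving half the bank spare. Withdraw the inhibitor before airlift.
5. Test one vial straight away for mycoplasma and beating cilia after four weeks at air-liquid interface.

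If the yield is poor, reserve a few passage two vials and expand the rest once more. PneumaCult-Ex Plus, or adding 1 µM each of A83-01 and DMH-1, usually extends the useful lifespan, but confirm ciliation before relying on later passages.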